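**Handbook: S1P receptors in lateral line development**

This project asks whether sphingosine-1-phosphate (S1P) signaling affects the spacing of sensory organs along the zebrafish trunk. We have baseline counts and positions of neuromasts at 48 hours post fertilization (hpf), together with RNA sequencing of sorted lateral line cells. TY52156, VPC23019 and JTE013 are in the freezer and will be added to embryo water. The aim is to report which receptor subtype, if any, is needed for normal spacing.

A quick report would credit a TY52156 effect to S1pr3 and dismiss S1pr2 if JTE013 did nothing. Both conclusions borrow mammalian selectivity. In fish embryos, TY52156 appears to single out S1pr1, VPC23019 seems to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 can fail against S1pr2 overexpression.

1. **List the receptors in the sequencing data.** These are the candidates that your drug must distinguish.
2. **Overexpress each receptor separately.** At the one-cell stage, inject 150–300 pg of s1pr1 mRNA, 20 pg of s1pr2, or 300 pg of s1pr3a or s1pr5a. Titrate these and any other candidates to a reproducible defect, because rescue needs something to score.
3. **Cross every receptor with every treatment from 5.5 to 24 hpf.** Use vehicle, 100 µM TY52156, 50 µM VPC23019 and 50 µM JTE013. This matters most, since unexpected targets emerge only if supposedly spared receptors are included. A 1 µM dose based on mammalian binding is 50 to 100 times lower. Reduced doses may work, but need their own selectivity test.
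4. **Divide affected embryos by total embryos in each group.** Accept a drug and dose as selective when this fraction falls below vehicle for the intended receptor only.
5. **Check activity at later stages.** Normal anatomy does not prove that a drug failed. Give siblings 20 µM IWR-1 from 29 to 48 hpf to inhibit Wnt signaling, leaving roughly a quarter of hindbrain capillaries perfused. TY52156 or VPC23019 should rescue lumens, although this shows activity only in vessels. Avoid VPC23019 from 48 to 72 hpf, when it causes brain bleeding.
6. **Confirm any spacing change by transient CRISPR knockout.** The drug assignments have limited support and no binding measurements behind them.

Claim selectivity only among the receptors tested, and only in zebrafish. JTE013 may still act with other timing or readouts.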